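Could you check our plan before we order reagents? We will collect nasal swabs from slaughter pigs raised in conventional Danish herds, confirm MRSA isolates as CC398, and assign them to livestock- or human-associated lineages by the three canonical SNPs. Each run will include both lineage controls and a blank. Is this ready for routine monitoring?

Thanks for the details. You are letting one lineage's signature represent livestock association generally, and such shortcuts undercount when much of the target belongs to branches without the signature. That happens in China, where a separate animal-adapted CC398 clade types as "human". Recognising it there requires regional animal genomes in a tree, backed by missing immune evasion genes and markers such as tet(L).

Your pigs, though, are raised in Denmark, where the predominant pig CC398 is the classic European lineage that these SNPs were chosen to recognise. The assay fits your population. Order the reagents, run the controls you describe, and report the assignments in the usual way.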